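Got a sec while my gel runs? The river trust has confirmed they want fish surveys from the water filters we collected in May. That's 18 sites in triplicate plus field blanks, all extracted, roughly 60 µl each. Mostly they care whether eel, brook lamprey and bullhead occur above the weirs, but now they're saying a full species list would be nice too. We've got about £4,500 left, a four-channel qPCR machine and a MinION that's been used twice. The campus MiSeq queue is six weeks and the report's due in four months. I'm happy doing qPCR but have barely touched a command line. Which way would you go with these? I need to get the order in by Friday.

I'd run species specific qPCR for the three priority fish and send aliquots to a commercial lab for 12S metabarcoding, with analysis included. That secures the weir answer and gets a species list without learning MinION bioinformatics against a deadline.

By Friday, order published, validated probe assays, an inhibitor tolerant master mix, an internal positive control and synthetic standards, allowing roughly £1,500 to £2,000. Set aside 25 µl of each extract for sequencing before opening the standards. Three separate assays in triplicate at 2 µl use 18 µl, leaving enough for inhibition checks and repeats without having to validate a multiplex.

For metabarcoding, pool part of each site's triplicates, giving 18 samples plus blanks. That should fit the remaining money, at some cost in rare species, but get the price and turnaround confirmed before promising the list. The campus MiSeq is a good alternative if they'll handle libraries and analysis and you book now.

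Tell the trust that eDNA can't separate brook from river lamprey, so you'll report Lampetra, and that a negative above a weir means not detected rather than absent.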